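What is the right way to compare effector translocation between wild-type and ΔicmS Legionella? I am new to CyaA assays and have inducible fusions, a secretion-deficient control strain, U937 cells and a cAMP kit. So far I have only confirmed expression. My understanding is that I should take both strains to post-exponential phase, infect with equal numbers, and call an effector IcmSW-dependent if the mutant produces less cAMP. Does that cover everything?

That design can give a false positive, because post-exponential ΔicmS cells have two defects. They lack the adaptor, and they also lose the coupling protein DotL, which ClpAP breaks down at the transition to stationary phase. Wild-type cells of the same age keep theirs. Lower cAMP could therefore reflect a general export problem, however carefully you match the cultures.

The remedy is to assay before the second defect appears. Exponentially growing bacteria already have functional Dot/Icm, and your inducible promoter provides the cargo.

Start by finding your window. Take hourly samples of both strains from early exponential through stationary phase and probe equal cell amounts for DotL. You want the late exponential stretch in which density is still climbing and the two strains have matching bands. Avoid borrowing someone else's optical density, since instruments differ.

On assay day, induce with IPTG in early exponential phase for around 2.5 hours, using a dose that gives similar, detectable fusion levels. **Harvest within your late exponential window, without waiting for a plateau or peak motility.** The induction length is only a working value, and you should start sooner if it would carry you past the window. Wash, centrifuge equal numbers onto differentiated U937 cells, and assay cAMP an hour later.

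Subtract the secretion-deficient strain's cAMP from both readings, then divide the mutant value by the wild-type value. Do the same for an independent control such as RalF and a dependent one such as SdeA. You can interpret your candidate once RalF comes out close to one and SdeA much lower. A reduced RalF ratio with equal expression suggests that you harvested too late. If you have no DotL antibody, you can locate the window by testing RalF at several harvest times.

Should you move to ΔicmW or another strain background, check DotL stability afresh.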